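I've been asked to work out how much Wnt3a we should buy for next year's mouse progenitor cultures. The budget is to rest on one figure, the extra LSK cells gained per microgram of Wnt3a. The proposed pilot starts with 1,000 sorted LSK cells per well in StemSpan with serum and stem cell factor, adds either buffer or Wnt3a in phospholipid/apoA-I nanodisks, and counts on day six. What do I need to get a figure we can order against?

Everything depends on what I subtract. Loaded disks minus buffer would assign every extra cell to Wnt3a, yet empty nanodisk preparations raise both total and absolute LSK counts in these six-day cultures. I could end up paying for protein to get growth that the carrier supplies. A quick β-catenin check won't help, since empty disks give no measurable rise at 24 hours and still expand the cells.

So the pilot needs a third arm. I'll make empty disks in parallel from the same lipid and apoA-I, match their dose to the loaded disks, and keep residual detergent equal across wells. All three arms will run the full six days on one feeding schedule.

For each well I'll count total viable cells and multiply by the LSK fraction. A consistent excess in empty-disk wells over buffer will show that our carrier is active, and I'll report that separately. The purchase will be based on this figure: (LSK count with loaded disks − LSK count with empty disks) ÷ total micrograms of Wnt3a added per well.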